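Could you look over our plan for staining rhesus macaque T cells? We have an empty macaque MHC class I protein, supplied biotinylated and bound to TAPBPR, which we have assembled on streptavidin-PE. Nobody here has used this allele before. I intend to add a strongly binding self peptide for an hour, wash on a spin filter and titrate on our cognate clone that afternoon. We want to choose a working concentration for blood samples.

Move the staining to the next day. TAPBPR holds the groove open and weakens peptide binding, so even a strong binder may displace it slowly. Mouse H-2Dd still carries chaperone after an hour and then needs roughly 2.5 times more tetramer for half-maximal staining. Washing cannot help, since bound TAPBPR stays above the filter. Human HLA-A*02:01 can finish within an hour, so your allele's speed must be checked.

1. Confirm that your empty protein binds TAPBPR, for example by size exclusion.
2. Load overnight at 4 °C with tenfold molar peptide excess over MHC monomer.
3. Block with tenfold excess biotin for an hour at room temperature.
4. Wash with about 1,000 volumes of PBS on a 100 kDa filter.
5. Run the retained protein on SDS-PAGE beside a no-peptide control. The 45–50 kDa TAPBPR band should be gone. Otherwise, verify peptide binding, load longer and rewash.
6. Titrate alongside refolded and irrelevant-peptide tetramers.

Adopt a shorter incubation only if a time course shows that it clears the band completely.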